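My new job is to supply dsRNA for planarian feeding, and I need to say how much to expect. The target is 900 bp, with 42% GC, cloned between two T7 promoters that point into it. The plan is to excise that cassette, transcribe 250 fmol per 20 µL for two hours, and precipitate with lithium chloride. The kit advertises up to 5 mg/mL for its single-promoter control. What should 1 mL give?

The advertised figure describes DNA that is read one way, whereas mine is read both ways over the same ground. Where moving enzymes meet nose to nose, some probably fail to finish, however plentiful their substrates. Every polymerase crossing my insert risks meeting one from the far promoter. If I promise 5 mg, we'll probably run out partway through the feedings.

I can't derive an exact yield, but the known in vitro penalty is about three- to sevenfold, relative to outward-facing promoters with a target copy apiece. I'll pencil in something nearer 1 mg, and propose rebuilding.

The new plasmid needs back-to-back promoters about 225 bp apart, between two direct repeats of the insert. I'll add three terminators past each repeat and cut the backbone so they stay attached. Followed by RNase T1 trimming, alongside DNase, they should leave fewer apparent multimers than run-off would. Long targets can give short duplexes in either layout, so the number I report will be the full-length yield from a trimmed, purified 20 µL pilot.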